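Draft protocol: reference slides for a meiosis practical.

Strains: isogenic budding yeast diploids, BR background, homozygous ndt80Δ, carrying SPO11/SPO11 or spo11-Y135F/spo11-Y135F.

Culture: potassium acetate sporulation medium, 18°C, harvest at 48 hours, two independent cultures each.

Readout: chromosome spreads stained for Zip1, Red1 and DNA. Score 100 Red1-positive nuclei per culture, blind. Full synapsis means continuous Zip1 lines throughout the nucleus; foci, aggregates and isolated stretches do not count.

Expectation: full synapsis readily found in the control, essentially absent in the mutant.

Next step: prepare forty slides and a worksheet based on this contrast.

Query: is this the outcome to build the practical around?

The contrast depends on whether synapsis needs Spo11 cutting or merely Spo11 protein. Y135F removes the catalytic tyrosine, and in budding yeast normal synapsis depends on recombination initiated by those breaks. Your mutant should therefore build Red1 axes but leave Zip1 mostly in foci and polycomplexes.

Could something else look like synapsis? Zip1 associates with centromeres without breaks, and occasional linear stretches are possible, but your scoring excludes both. Certain additional mutations permit more extensive assembly without recombination, though you list none of those. The ndt80 arrest gives Zip1 extra time, and cooling could alter its assembly, so I wouldn't promise a mutant free of lines. Still, I have no firm reason to expect either to produce continuous lines throughout many nuclei.

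The control could disappoint for a different reason, since BR strains sporulate fairly slowly and asynchronously, and 18°C will slow them further. However, 48 hours is a generous interval, and cells reaching pachytene will stay there with their complexes intact. Scoring only Red1-positive nuclei also removes cells that never entered meiosis. Some nuclei may be only partly synapsed, but you just need full examples to be easy to find. Two cultures with 100 nuclei each, scored blind, are ample for a difference this large.

So yes, I am fairly confident this is the right outcome to build the practical around. Go ahead with the slides and worksheet as planned.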